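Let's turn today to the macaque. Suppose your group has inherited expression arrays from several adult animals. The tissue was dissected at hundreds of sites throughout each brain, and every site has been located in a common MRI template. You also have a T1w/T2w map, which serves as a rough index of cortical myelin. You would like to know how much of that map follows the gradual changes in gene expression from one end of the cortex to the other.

A quick answer based on cortical arrays alone could understate the relationship. Cortex is fairly homogeneous in expression, and its gentle trends may be segments of axes that cross the entire brain. Throw away thalamus, brainstem and cerebellum, and you lose strong clues to those axes. Won't those tissues swamp everything? We will use partial least squares, which seeks covariance with position, so their differences can work for us. Don't assume the same of PCA.

First, keep every structure and correct for animal effects across them together. Normalizing each structure separately would remove your clues.

Second, put centered expression in X and standardized coordinates, (|x|, y, z), in Y. The absolute value turns left and right into distance from the midline.

Third, choose the number of components by repeated tenfold cross-validation of coordinate prediction on 70% of samples. Test on the other 30%, and also leave out whole animals.

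Fourth, refit on everything and calculate T = XR, where R is the fitted rotation matrix. Look for rostral-caudal, dorsal-ventral and medial-lateral patterns, but don't force three, since the third may not appear in every species.

Fifth, and only at this point, pick out the cortical samples. Spread their scores over the surface by distance weighting, tuning the smoothing on held-out scores. Average scores and T1w/T2w within the same parcels, then regress T1w/T2w on all the scores together.

Sixth, challenge the result with spin tests and a regression on coordinates alone. Repeat the fit using only cortex, and bootstrap the difference in R². Support for the whole-brain advantage is narrow, comes from humans, and may partly reflect sample numbers, so your monkeys need their own check.

Finally, refit on genes shared with an independent adult dataset, apply the model there, and correlate regional scores. Even if they agree, a developmental origin remains an interpretation.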